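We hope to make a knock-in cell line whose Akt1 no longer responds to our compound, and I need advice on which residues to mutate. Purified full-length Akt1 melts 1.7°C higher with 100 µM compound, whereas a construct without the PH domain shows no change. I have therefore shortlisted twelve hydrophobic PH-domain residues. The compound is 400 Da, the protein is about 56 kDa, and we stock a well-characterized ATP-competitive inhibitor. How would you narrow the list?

Hold the mutations until you know there is a site to disrupt. Detergents can give shifts this small that also disappear with a domain, probably by clinging to exposed hydrophobic surface. If your compound acts similarly, you could spend months editing residues that form no pocket.

Start with both constructs at roughly 7.5 µM, keeping buffer and DMSO constant. Give each one vehicle, compound, your known inhibitor, or the detergent CHAPS at the same 100 µM, far below where it forms micelles. Include compound plus saturating known inhibitor. Any extra shift over that inhibitor alone points outside the ATP pocket without demonstrating specificity.

Calculate each shift as the melting temperature with additive minus that of its matched reference, with errors from replicates. Should CHAPS reproduce the compound's pattern, your melts cannot justify the shortlist. Labs have seen differing detergent effects, including destabilization, so see for yourself which way Akt1 moves and by how much.

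The decisive test is whether binding saturates. For surface plasmon resonance, inject a twofold series starting near 200 µM, solubility permitting, and verify the surface with your known inhibitor. Fit the response R at concentration C to R = Rmax × C/(Kd + C). If you immobilize 5,600 response units, one site can give at most 5,600 × 400/56,000 = 40 units. A curve that passes this value without flattening suggests nonspecific or very weak binding.

Follow with isothermal titration calorimetry for stoichiometry, correcting for dilution heats. Featureless heats leave weak binding possible, because a sigmoidal curve requires protein well above Kd.

Design mutants only if binding saturates at a believable ratio and the constructs still implicate the PH domain. A specific ligand can give a small shift, so that outcome remains possible. If you instead find detergent-like shifts without saturation, record a PH-domain-dependent interaction with no evidence of a specific site over that range, and postpone the cell line. The compound might still inhibit Akt1.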